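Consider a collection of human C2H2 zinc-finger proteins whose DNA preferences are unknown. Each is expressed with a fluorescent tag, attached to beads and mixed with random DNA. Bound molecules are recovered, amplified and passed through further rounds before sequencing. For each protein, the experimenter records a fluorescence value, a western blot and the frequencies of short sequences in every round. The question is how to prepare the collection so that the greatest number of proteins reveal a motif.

Let P be total protein and f the fraction able to bind specifically. Fluorescence and blots track P, whereas selection depends on fP. If sites are retained r times better than background, n rounds enrich them about rⁿ-fold. As f approaches zero, r approaches one, however bright the sample. A human host does not guarantee high f, so choose by motif yield. That means translating in wheat germ extract, which works about half the time, roughly triple human lysate and fivefold bacterial translation. The mechanism is unknown and the ratios approximate, so check matched constructs side by side.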